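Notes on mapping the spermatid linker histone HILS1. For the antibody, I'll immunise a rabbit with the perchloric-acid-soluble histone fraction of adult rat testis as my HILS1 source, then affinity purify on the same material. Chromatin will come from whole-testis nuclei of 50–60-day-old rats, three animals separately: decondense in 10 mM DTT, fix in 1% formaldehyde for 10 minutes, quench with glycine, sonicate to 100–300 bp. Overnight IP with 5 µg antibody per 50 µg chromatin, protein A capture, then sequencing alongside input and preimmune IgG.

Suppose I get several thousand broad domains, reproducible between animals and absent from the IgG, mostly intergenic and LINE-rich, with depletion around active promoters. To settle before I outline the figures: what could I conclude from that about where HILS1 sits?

The identity of the mapped protein is set at the extraction. Perchloric acid leaves linker histones soluble as a family, so any HILS1 recovered from adult testis comes with the somatic H1 subtypes and abundant H1t, along with HMG and transition proteins. HILS1, restricted to later spermatids, is likely to be a minority component.

The rabbit responds to that mixture. Affinity purification on the same material then retains antibodies against all its immunogenic components, discarding only those that recognise none of them. Nothing selects for HILS1, and the likely product is a broad anti-H1 reagent.

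Whole-testis chromatin next supplies those other targets from spermatogonia, spermatocytes, round spermatids and somatic cells. Their chromatin shears readily, whereas condensing spermatid chromatin, even after DTT, is more liable to remain in the pellet. Other H1 proteins would have to contribute only a small share of the precipitated DNA for the map to represent HILS1, yet here they could easily contribute most of it.

Sequencing cannot reveal which protein carried each fragment. Input accounts for DNA availability, preimmune IgG for nonspecific capture, and separate animals will reproduce the same mixed specificity. Broad, intergenic, LINE-rich domains with depletion at active promoters are also what ordinary H1 would be expected to give, so the result could appear with no HILS1 present.

No conclusion about where HILS1 specifically sits would follow. The domains would most likely be a composite map of testis linker histones. Before outlining figures, the ChIP needs an antibody raised against a HILS1-specific peptide or recombinant HILS1, purified on that defined antigen and shown not to recognise H1t or somatic H1. Mass spectrometry of the immunoprecipitate would check what it captures. Enriched elongating spermatids would be the better chromatin source, with testis from roughly 20-day-old rats, which lacks spermatids, as a negative control.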